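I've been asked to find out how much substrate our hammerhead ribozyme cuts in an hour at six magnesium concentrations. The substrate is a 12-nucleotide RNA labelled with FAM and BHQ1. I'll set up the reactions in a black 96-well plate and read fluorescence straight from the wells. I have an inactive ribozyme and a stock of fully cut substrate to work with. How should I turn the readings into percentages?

The thing to settle is whether my standards will behave like my samples. That becomes a concern when a probe like this is quantified from bands on a denaturing gel. There the intact RNA can be more than half as bright as its product, and borrowing a large quenching factor from solution makes cleavage look too low.

But I'm reading the wells themselves. The probe never enters a gel, so standards in reaction buffer describe exactly the material I'm measuring. Ordinary calibration is right.

At each magnesium concentration, I'll prepare intact probe with inactive ribozyme as the background, B, and the same concentration of fully cut probe as the maximum, M. For a reaction reading F, the fraction cleaved is (F − B)/(M − B). Whatever light the intact probe gives off is already accounted for in B.

Volume, temperature and gain need to match throughout, and M has to sit within the reader's linear range. I'll put both standards on the reaction plate and calculate the percentages from them.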